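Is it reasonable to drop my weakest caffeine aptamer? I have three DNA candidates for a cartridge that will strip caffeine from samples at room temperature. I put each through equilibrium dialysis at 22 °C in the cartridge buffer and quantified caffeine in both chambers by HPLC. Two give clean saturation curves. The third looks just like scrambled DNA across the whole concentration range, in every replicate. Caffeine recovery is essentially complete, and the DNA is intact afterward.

Yes, drop it and rank the other two by affinity.

A flat aptamer result deserves suspicion when the instrument reports a change of shape. On a gel transistor, for instance, refolding evidently alters capacitance, which lets even a neutral molecule produce a signal from dilute DNA in physiological salt. Temperature can shift the unbound conformation until that signal disappears or changes direction, although the ligand still binds. Candidates for such devices need comparing, and their polarity assigning, at several controlled temperatures.

Your HPLC measures the caffeine itself. Bound molecules accumulate on the DNA side of the membrane whether the aptamer folds, extends or stays as it was, so binding cannot hide that way. You also measured under the conditions in which the cartridge will work.

Take the DNA-free chamber's concentration as free caffeine, c, and the excess in the other chamber as bound caffeine, B. Subtract any scrambled DNA background and fit B = Bmax·c/(KD + c). Carry forward the candidate with the best affinity and capacity. The third has no useful binding over your tested range.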